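Some wild rhizobia lose a marker plasmid once antibiotic selection stops, even when it carries stabilising RK2 par genes and is fully stable in a reference strain. This happens with the pJP2 derivative pGM01 in bean-nodulating Rhizobium, where affected strains can lose it from roughly a fifth to a half of their cells within 20 generations in culture. Antibiotic plates miss those cells, so ranking strains by resistant colonies risks discarding a good competitor. Any experiment that tracks bacteria by a plasmid marker without selection is at risk. Watch for low root counts alongside good nodulation or, if the plasmid carries a stain marker, for unstained or partly stained nodules.

1. Check retention in each marked strain before reading a decline as poor competitiveness. Grow it alone for about 20 generations without antibiotic, plate nonselectively, and patch about 100 colonies onto antibiotic. For any strain whose counts decline on plants, also patch colonies recovered without antibiotic from roots inoculated with that strain alone.

2. If retention is near 100% in these checks, trust the selective counts. Strains that keep the plasmid can also decline steeply and nodulate poorly, so a decline alone does not indicate marker loss.

3. If the plasmid is lost, treat the counts as minimums. The first thing to try is a count that does not depend on the plasmid. Use a chromosomal marker validated against the unmarked parent, or identify colonies from nonselective plates by strain-specific PCR or fingerprinting.

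4. Compare rhizosphere counts with nodule occupancy. Assigning unstained nodules to the plasmid-marked strain is workable when its only competitor carries a stable stain marker and no other rhizobia are present. An unstable strain can look badly beaten in rhizosphere counts on antibiotic plates, yet hold about half the nodules scored this way. Plasmid loss on roots is a possible explanation for that gap, although the strain could instead colonise poorly and catch up during infection.

Loss depends on the strain, and most show no sign of it. Why some lose the plasmid is unknown. These details apply to this construct in Rhizobium, so with other pJP2 derivatives, other par-stabilised vectors or other bacteria, run the same check rather than assuming either stability or loss. Rank a strain on selective counts if it keeps its plasmid, and otherwise count it another way before rejecting it.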